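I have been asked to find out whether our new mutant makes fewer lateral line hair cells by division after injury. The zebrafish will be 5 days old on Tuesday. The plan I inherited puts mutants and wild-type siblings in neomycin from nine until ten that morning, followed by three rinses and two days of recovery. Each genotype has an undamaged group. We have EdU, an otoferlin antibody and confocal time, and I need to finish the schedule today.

I will add EdU after the last rinse and label during recovery, as usual. The timing would need more thought if the damage were prolonged, as with 24 hours of gentamicin. Regeneration probably gets under way during such a treatment, so precursors can finish copying their DNA before washout and produce unlabeled hair cells. In that case I would give EdU with the drug and chase in plain medium.

These fish spend only an hour in neomycin. Proliferation peaks roughly 12 to 21 hours after acute injury, which means Tuesday night into early Wednesday. By then the larvae will have been in EdU for hours.

So I will fix a few from each group at ten to count surviving hair cells, put the rest in 500 µM EdU, and fix them on Thursday morning. After staining for EdU, otoferlin and nuclei, I will count double-positive cells in the same neuromasts and average per larva. Once I see that damaged wild types have more labeled hair cells than undamaged ones, I can compare the genotypes.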